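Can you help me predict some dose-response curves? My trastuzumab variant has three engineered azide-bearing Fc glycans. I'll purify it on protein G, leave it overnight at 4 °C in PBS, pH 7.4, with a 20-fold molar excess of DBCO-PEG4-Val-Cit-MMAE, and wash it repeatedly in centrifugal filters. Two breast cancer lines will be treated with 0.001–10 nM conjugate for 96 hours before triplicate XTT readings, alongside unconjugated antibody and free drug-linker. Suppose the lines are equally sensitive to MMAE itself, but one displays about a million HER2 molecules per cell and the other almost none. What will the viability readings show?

Overnight click coupling should attach several drug molecules per antibody, and Fc glycans are too far from the binding sites to disturb HER2 recognition. Cells with a million receptors will internalise plenty of conjugate, lysosomal proteases will cleave the Val-Cit linker, and 96 hours gives the released MMAE time to arrest mitosis and kill. Cells with almost no HER2 will take up very little at these doses.

Leftover drug-linker could in principle blur that difference, but repeated filtration should remove most of it, and the intact, PEG-bearing compound is far less potent than MMAE. Traces accompanying at most 10 nM conjugate should do little.

Unconjugated antibody should cause at most partial growth inhibition in the HER2-rich line and none in the other. Free drug-linker should affect both similarly, with little killing except perhaps at the highest doses. The conjugate should give a sigmoidal fall to low viability in the HER2-rich line, with a midpoint of roughly 0.01–0.5 nM, while the HER2-poor line stays near untreated levels through 10 nM.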